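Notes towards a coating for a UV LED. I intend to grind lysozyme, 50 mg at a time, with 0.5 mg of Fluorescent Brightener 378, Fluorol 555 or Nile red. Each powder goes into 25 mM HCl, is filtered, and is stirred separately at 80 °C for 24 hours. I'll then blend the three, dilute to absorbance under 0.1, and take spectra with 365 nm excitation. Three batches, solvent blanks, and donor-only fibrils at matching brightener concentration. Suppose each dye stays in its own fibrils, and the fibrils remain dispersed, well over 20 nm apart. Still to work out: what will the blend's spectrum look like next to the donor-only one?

Comparing a blend with a donor-only sample reveals Förster transfer when donors and acceptors lie within a few nanometres of each other. These fibrils are stipulated to keep them much farther apart. With a generous Förster radius of roughly 5 nm, the sixth-power dependence gives about 0.02% transfer per pair at 20 nm, and less beyond. The brightener therefore has essentially no new route for losing its excitation.

Direct excitation of the acceptors is the next consideration. Fluorol 555 and Nile red absorb mainly in the visible, but both have some absorption at 365 nm. They should therefore emit a little on their own. This could be mistaken for transfer if extra green or red light were the only criterion, but it would not quench the donor, and excitation well away from their main bands should keep it modest.

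The acceptors can also intercept excitation light or reabsorb blue emission. With absorbance below 0.1 across the relevant wavelengths, such losses should be a few percent, or roughly ten percent near the limit, which is too little to transform the spectrum.

The blend should therefore look much like the donor-only sample, dominated by a blue band of nearly the same shape and intensity, with weak added green and still weaker red emission. It should be approximately the sum of the three separate spectra, without appreciable donor quenching or sensitised emission, and should look blue rather than white. Acceptor-only fibrils at matching concentrations, excited at 365 nm, would quantify those small additions.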